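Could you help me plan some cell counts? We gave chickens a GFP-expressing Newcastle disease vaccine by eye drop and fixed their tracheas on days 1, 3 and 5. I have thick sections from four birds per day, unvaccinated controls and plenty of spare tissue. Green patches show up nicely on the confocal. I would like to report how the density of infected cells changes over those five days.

Stain for viral nucleoprotein (N) before counting. In fox tonsils given GFP rabies vaccine, GFP and N coincide on day 1, but from day 2 some strongly N-positive cells lack fluorescence, probably because N outlasts soluble GFP. Counting green cells then exaggerates clearance. That evidence is qualitative and may not apply to your virus, so compare both markers on every day.

1. Stain systematically sampled sections with anti-N, a far-red secondary and Hoechst.
2. Set the N threshold from unvaccinated and secondary-only controls.
3. Find foci in the N channel, since searching for green patches would skip any that have gone dark.
4. Count nucleated cells with cytoplasmic N above threshold, and only then record their GFP. Flag debris and signal confined to phagosomes, and check GFP-only cells for autofluorescence or poor antibody penetration.
5. Divide double-positive plus N-only cells by the whole surveyed volume, including empty regions.

Plot both markers' densities by bird and day. If green cells decline while N holds steady, suspect reporter loss. N can persist, so showing continued virus production requires a separate assay.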